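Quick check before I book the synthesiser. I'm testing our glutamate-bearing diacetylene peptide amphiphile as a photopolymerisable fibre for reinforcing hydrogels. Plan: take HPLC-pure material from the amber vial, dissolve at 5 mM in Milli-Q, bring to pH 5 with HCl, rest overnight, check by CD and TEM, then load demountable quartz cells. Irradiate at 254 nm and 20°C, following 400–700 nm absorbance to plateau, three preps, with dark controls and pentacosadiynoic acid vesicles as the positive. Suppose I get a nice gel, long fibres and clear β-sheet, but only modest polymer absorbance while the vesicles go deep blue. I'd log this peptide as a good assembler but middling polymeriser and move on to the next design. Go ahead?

Before trusting that label, I want to know what else could produce a pale sample. Amber storage and dark controls cover stray light reasonably well. Following absorbance to a plateau makes underexposure unlikely, and the full spectrum will catch both red and blue polymer. The vesicles show that the lamp works, although their different packing and optics make them a poor yardstick for conversion.

The HCl gives me more pause. Its job is to trigger assembly, but it also sets the glutamate charge, and with it the spacing and twist within the fibre. Crowded glutamates often have a raised pKa, so pH 5 may fall within their titration range. Diacetylenes need a repeat of roughly five ångströms and a suitable tilt to react. Small packing changes can therefore suppress polymerisation while leaving long fibres and a clear β-sheet signal. Neither CD nor ordinary TEM would establish that the reactive groups are aligned.

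Adding strong acid also creates brief pockets of low pH, which can trap imperfect assemblies that an overnight rest may not repair. Three identical preparations could reproduce the same poorly reactive state. Residual HPLC acid would shift the starting pH, but titrating to a measured endpoint largely handles that.

Finally, squeezing the gel into a demountable cell could break or align fibres. That might affect the signal somewhat, but it should leave most local packing intact, so I rank it below the charge effect.

I would make one addition before booking the next synthesis: assemble the existing peptide across a small pH series, roughly 4 to 7, starting from fully dissolved, mildly alkaline stock, and repeat the CD and irradiation at a fixed path length. If absorbance stays modest wherever it assembles, move on. I am fairly confident that pH 5 alone risks discarding a useful sequence, though I cannot say another pH will rescue it.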